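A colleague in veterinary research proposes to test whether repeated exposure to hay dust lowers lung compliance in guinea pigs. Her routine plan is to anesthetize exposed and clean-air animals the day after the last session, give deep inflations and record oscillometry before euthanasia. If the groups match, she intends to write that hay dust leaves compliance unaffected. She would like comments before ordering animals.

That wording exceeds the measurement. Female BALB/c mice freshly exposed to a house dust mite course lose about a third of their compliance in full-range loops from degassed lungs, but little in partial loops and hardly any by oscillometry. Whether this carries over to her guinea pigs needs checking.

In a few animals per group, she should follow oscillometry with terminal oxygen-absorption degassing under deep anesthesia and a full-range loop. The mouse version rises to 40 cmH₂O and descends to −10. I recommend comparing percentage deficits before fixing the endpoint, then tying each conclusion to its maneuver.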